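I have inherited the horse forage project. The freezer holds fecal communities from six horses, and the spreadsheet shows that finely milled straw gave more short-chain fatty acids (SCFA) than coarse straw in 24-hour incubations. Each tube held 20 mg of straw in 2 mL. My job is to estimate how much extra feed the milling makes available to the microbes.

I am tempted to convert the whole difference into extra feed. But milling also adds surface, and surfaces might help a community without nourishing it. Plain glass can give a modest SCFA boost, so I need tubes in which particle size changes while the food stays fixed.

I will wash beads matching both straw sizes and weigh out 0, 20, 100 and 500 mg. Should they go into bare medium? No, because with nothing to ferment I would miss the effect. One series gets 5% glucose, where I still expect fine above coarse above none after a day. Another gets enough glucose to approximate the straw's yield, although that refinement is untested. Each horse's overnight culture goes in at 1%, for 24 anaerobic hours at 37°C.

I will model SCFA on bead size and mass, with horse as a random intercept. Then I will compare beads with straw at similar surface area, and only approximately. Subtracting a 500 mg bead effect directly from 20 mg of straw would mislead me. Findings elsewhere are inconsistent, so my own tubes must show whether this applies to horses.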